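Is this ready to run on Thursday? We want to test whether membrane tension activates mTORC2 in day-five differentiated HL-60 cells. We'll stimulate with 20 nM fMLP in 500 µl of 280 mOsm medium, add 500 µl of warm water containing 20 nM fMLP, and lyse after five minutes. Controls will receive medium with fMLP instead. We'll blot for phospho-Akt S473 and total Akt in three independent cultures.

A drop in chemoattractant is what most people would query, but your water contains it too.

The gap is that nothing verifies the middle link between treatment and readout. When a system can counteract a disturbance, a substantial dose may leave the variable of interest almost untouched. Your cells may offset the dilution, perhaps with stored membrane or by shedding volume. An unchanged blot would then look like evidence that mTORC2 ignores tension, although tension had hardly moved.

So run a pilot first. Halving osmolarity to 140 mOsm can leave both tether force and polarity intact in stimulated HL-60 cells, while 70 mOsm raises force and abolishes polarity. Not every lab finds this, and the threshold between those doses is unknown. Add 0.5, 1.0 or 1.5 ml of your fMLP water to 500 µl, look for loss of leading edges, and compare each cell's tether force before and five minutes after. Blot at the gentlest dose that consistently raises force. Since severe dilution does other things too, confirm any Akt response with a 40% radial stretch, against cells plated on a pre-stretched substrate.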